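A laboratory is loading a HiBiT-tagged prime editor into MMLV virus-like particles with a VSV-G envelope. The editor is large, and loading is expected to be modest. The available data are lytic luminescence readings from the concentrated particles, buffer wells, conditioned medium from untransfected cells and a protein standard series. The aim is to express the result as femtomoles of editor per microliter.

The usual calculation assigns all light above the blanks to the editor, but those blanks lack particles, and untagged particles can themselves give signal. For scarce cargo, that could explain the entire reading.

After buffer subtraction, write the tagged reading as T = S + bPt, where S is tag signal, Pt is particle input and b is background per unit of particles. Matched untagged particles give U = bPu. Hence b = U/Pu, and

S = T − U × (Pt/Pu).

No general value of b is known, so measure it. Make about three independent preparations with untagged editor alongside the tagged ones, concentrate them identically, and obtain inputs by p30 ELISA. The equations require linearity, so read both types neat, at 1:10 and at 1:100 on one plate with buffer and standards, and use the linear readings.

Because b varies between preparations, S must exceed three standard deviations of the untagged readings scaled to Pt. Only then convert it to femtomoles, confirming weak positives by immunoblot. Otherwise, the editor is undetected above particle background.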